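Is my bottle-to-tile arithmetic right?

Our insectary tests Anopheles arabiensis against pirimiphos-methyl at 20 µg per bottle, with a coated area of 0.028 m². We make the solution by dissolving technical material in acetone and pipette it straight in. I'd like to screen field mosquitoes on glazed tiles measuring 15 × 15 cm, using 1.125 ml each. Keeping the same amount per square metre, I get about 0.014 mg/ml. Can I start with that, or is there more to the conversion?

Yes, go ahead with that concentration. Scaling by area breaks down for insecticides that need the adjuvant MERO, such as neonicotinoids and flupyradifurone. They can be roughly 10–200 times less effective on tiles and need both adjuvant and dose recalibrated. Your solution contains only pirimiphos-methyl and acetone, a combination that performs similarly on the two surfaces at equal doses per area.

Your arithmetic is also right. The bottle carries 0.020 mg ÷ 0.028 m² = 0.714 mg/m². A tile covers 0.0225 m², so it needs about 0.0161 mg. Dividing by 1.125 ml gives 0.0143 mg/ml. You have no reason to add an adjuvant or search across a huge dose range.

Spread the solution evenly and keep drying, exposure and scoring times consistent. Include acetone-only tiles and a susceptible colony, as you would in any resistance test, and run your standard bottles alongside. Use the bottle results for formal reporting, since no tile discriminating dose has been validated.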